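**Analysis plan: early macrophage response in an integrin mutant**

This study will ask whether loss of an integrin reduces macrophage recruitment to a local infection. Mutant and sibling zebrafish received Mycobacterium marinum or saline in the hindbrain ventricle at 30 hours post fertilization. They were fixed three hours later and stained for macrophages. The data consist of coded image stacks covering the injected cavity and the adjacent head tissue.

These counts arise as macrophages migrate toward the bacteria and enter the injected cavity. An interior count falls short when responding cells collect outside, as happens around the otic vesicle at 4 days post fertilization. Our injections were into the hindbrain ventricle at 30 hours, where counting within the cavity after three hours works.

We will therefore count macrophages inside the ventricle, with no surrounding band. Net recruitment will equal the mean infected count minus the mean saline count for each genotype, and we will report the difference between genotypes with its confidence interval.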